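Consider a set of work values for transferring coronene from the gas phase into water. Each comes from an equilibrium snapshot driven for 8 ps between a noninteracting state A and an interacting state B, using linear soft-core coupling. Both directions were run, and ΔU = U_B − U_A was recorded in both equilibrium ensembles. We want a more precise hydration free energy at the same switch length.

Insertion work accumulates while water overlaps the solute. Such configurations have high ΔU, yet linear coupling weights B by λ regardless, so water leaves late and irreversibly.

We therefore want a weight that grows when ΔU exceeds a target E. Retaining soft cores, take the enveloping distribution sampling potential, with β = 1/kT:

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E))].

Differentiating gives B's forces the weight

λ_eff = λ/[λ + (1−λ)exp(sβ(ΔU−E))].

For ΔU > E, λ_eff exceeds λ only if s is negative. That sign empties the cavity earlier.

The target should connect the equilibrium means of ΔU, giving E = (1−λ)μ_A + λμ_B. The exponent should be scaled to the range traversed, including the standard deviations, giving s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Singular overlaps must not dominate these statistics. The starting value α = −10 is empirical, so tune it on pilot dissipation.

Finally, integrate dU/dλ, including E's variation, along linear ramps both ways. Because the path terminates at U_B − μ_B, the hydration free energy equals the Bennett estimate plus μ_B.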